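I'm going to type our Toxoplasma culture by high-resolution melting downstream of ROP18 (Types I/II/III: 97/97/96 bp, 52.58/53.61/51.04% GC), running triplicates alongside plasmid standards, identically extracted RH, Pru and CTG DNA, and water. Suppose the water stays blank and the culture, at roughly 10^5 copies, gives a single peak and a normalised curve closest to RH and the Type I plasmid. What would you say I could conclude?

I'd conclude that your culture carries the Type I allele at this locus, as expected for RH or another Type I strain.

The amplicons are almost the same length, so GC content should largely set the melting order, with Type III lowest, Type I in the middle and Type II highest. At roughly 0.4 °C per percentage point of GC, Type I should sit about 0.4 °C below Type II and 0.6 to 0.7 °C above Type III, which high-resolution melting can comfortably resolve. Could salt from the extraction shift a curve that far? Your three genomic references went through the same extraction, so they should share any such shift, and the plasmid independently agrees with RH. Around 10^5 copies is ample for a reproducible curve, the blank water argues against reagent contamination, and the single peak fits one predominant product.

With the triplicates agreeing, I'd record it as Type I at the ROP18 downstream marker.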